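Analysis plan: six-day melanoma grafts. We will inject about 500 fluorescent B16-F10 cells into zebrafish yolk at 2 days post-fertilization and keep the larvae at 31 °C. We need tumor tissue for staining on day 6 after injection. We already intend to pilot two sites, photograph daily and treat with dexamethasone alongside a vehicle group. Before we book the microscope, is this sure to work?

Expected outcome. Dexamethasone is an established fix for this line under these conditions, although it cannot guarantee a particular tissue yield. Untreated B16-F10 yolk grafts gain roughly two-thirds by day 3, fall sharply by day 4 and keep declining through day 6. Dexamethasone prevents that sharp fall and leaves more tumor cells on days 5 and 6.

The pilot remains necessary because laboratories get differing results with yolk grafts. Cells that multiply readily elsewhere may expand, hold steady or dwindle there, and we cannot assume that the drug will save a graft that shrinks from the first day.

Procedure and analysis.

1. We will graft untreated pilot larvae in either the yolk or the perivitelline space, holding both groups at 31 °C.
2. We will find a dexamethasone dose that our larvae tolerate, then assign additional yolk-grafted larvae to drug or matching vehicle.
3. We will photograph every animal on each of days 0 through 6, because a single endpoint cannot distinguish a graft that never grew from one that grew and regressed.
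4. Burden will be projected area multiplied by mean fluorescence, calibrated against cell number and expressed relative to day 0.
5. Curves that turn downward after rising will get two summaries, peak/initial for growth and final/peak for persistence. We will not presume that shape, and all other curves will get final/initial.
6. Distant foci will be tallied as their own outcome, since surviving cells continue to spread during a decline.

Decision. Should our cells grow only in the perivitelline space, we will collect tissue from that site. If the yolk grafts show their expected early expansion, we will proceed in yolk with dexamethasone and retain the vehicle group.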